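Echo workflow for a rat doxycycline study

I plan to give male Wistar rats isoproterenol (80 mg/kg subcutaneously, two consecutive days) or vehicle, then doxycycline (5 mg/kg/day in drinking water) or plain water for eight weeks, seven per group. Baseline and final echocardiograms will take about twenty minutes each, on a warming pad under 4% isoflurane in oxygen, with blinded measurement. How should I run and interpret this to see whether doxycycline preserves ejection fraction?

Ejection fraction reflects heart health only if contractility, loading and rate stay near physiological values during imaging. Rat echo methods achieve that with light anaesthesia, whereas 4% isoflurane is an induction dose, nearly three times the minimum alveolar concentration. Held for twenty minutes, it causes marked vasodilation and depresses breathing, contractility and heart rate.

That error need not cancel between groups. Isoproterenol-scarred hearts have less reserve and may be depressed more, while reduced afterload can flatter a weak ventricle. Shifts of several ejection fraction points or more are plausible, roughly the benefit you are seeking. Warming and blinding cannot remove them, and vulnerable rats could die.

As written, you would partly be measuring tolerance of deep anaesthesia, so change the maintenance dose. Induce at 3–4%, then use about 1.5–2% by nose cone. Keep body temperature near 37°C, monitor breathing and ECG, and image at a fixed time after stabilisation, aiming for roughly 330–400 beats per minute and reporting rates by group. Use B-mode volumes, since M-mode can miss apical injury. Compare final ejection fraction adjusted for baseline, testing the isoproterenol-by-doxycycline interaction. A smaller decline with doxycycline at comparable heart rates would support preservation.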